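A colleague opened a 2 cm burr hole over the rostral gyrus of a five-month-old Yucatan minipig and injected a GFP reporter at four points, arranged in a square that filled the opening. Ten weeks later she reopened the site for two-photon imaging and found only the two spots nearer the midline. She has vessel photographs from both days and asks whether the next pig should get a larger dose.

Keep the dose until you have looked under the lateral rim. In these young pigs, skull remodeling can cover lateral cortex within 1–3.5 months while medial cortex stays exposed, so both missing spots may be expressing beneath bone. Follow their photographed vessels to the edge, extend the hole laterally, resecure any protective disk, and check fluorescence. In the next pig, put all four injections in the medial half, spaced front to back and clear of the sagittal sinus and its veins. No safe margin is established, so record site-to-rim distances at both operations.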